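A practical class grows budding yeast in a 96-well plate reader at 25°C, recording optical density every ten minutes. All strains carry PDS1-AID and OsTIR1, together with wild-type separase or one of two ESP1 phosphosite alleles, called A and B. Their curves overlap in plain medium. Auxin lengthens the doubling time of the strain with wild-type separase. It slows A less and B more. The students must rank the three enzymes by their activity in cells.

**Question 1. Why is it unsafe to rank the fastest grower as the most active?**

That ranking assumes that auxin removes all securin, depriving separase of its help in activation and nuclear import. Degradation can be incomplete, however, and the main defect may then be a failure to hold separase back. Lowering its activity would speed growth.

**Question 2. Which additional wells would establish the direction?**

Grow the wild-type separase strain with a centromeric ESP1 plasmid and with empty vector, each with and without auxin, in the same selective medium. Use independent transformants and compare slopes of log optical density during exponential growth. An auxin-dependent slowdown from extra ESP1 shows that activity is already excessive. Faster growth argues against excess, and equal growth is uninformative.

**Question 3. Suppose extra ESP1 slows growth. What is the ranking, and could pds1Δ confirm it?**

B is most active, wild type is intermediate, and A is least active, because B mimics having more enzyme. The deletion cannot confirm this order, as it may tolerate both underactive and overactive alleles badly.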